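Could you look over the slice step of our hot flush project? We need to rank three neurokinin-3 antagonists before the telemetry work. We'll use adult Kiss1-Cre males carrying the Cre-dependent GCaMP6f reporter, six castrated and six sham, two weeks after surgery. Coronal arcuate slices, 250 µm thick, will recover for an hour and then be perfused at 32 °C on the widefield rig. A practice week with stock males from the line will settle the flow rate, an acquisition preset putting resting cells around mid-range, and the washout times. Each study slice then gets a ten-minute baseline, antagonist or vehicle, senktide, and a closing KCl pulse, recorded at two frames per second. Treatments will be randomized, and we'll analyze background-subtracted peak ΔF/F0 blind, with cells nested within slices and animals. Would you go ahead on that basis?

Most of the design supports a fair ranking. Giving each slice one senktide challenge avoids repeated-dose desensitization, randomization spreads slice aging across treatments, and nesting prevents cell counts from inflating your confidence. Castration increases Kiss1 transcription, but a conventional Cre-dependent reporter runs from its own promoter after recombination, so GCaMP per cell should not rise in step.

My concern is that the preset comes from intact stock males, which resemble only your shams. Two weeks without testicular feedback is likely to leave arcuate Kiss1 neurons more active, and potentially brighter at rest. A mid-range baseline already allows only about a doubling before the camera saturates, and GCaMP6f can exceed that with senktide. Widefield background dilutes the fractional rise, so clipping is not certain, but castrated slices are the likeliest to suffer it and the practice week would never test them.

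Clipping would flatten vehicle responses most, understate partial inhibition and make different antagonists look alike. It could also mimic an effect of castration on drug sensitivity. Neither background subtraction nor blinding recovers a lost peak, and KCl cannot rescue the scale if it hits the same ceiling. A higher biological F0 would reduce ΔF/F0 even without clipping, but that largely cancels when antagonists are compared with vehicle within each surgical group.

I would go ahead once the practice week includes two males castrated two weeks earlier. Use their slices alongside the stock slices to set exposure from the brightest senktide and KCl responses, keeping raw peaks below roughly 70% of full scale while resting intact cells remain measurable above background. Then lock that preset for the whole study.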